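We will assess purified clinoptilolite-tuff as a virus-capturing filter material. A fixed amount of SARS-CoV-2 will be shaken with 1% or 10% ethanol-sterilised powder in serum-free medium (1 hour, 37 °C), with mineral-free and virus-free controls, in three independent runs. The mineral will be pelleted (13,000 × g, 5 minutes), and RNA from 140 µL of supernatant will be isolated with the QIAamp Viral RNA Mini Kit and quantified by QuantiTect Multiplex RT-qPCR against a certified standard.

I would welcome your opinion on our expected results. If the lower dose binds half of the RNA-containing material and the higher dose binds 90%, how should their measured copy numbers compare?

This assay measures what remains unbound. Five minutes at 13,000 × g pellets the mineral with its attached material while leaving free virions in suspension, so supernatant RNA copies scale with the fraction that escaped capture.

Leached ions or residual fines could mimic capture if they inhibited RT-qPCR, particularly at the higher dose. To do so, however, they would have to reach the eluate in appreciable amounts. Clinoptilolite is practically insoluble near neutral pH, the spin removes nearly all the powder, and the ions it exchanges, mainly sodium, potassium and calcium, are removed by the column and its two washes. Inhibition is therefore unlikely to alter this comparison.

The 1% samples should contain about 50% of the mineral-free control's copies, and the 10% samples about 10%. The lower dose should thus leave about five times as many copies as the higher dose. For a control of one million copies, expect roughly 500,000 and 100,000, corresponding to delays of about 1.0 and 3.3 cycles, or 2.3 cycles between doses.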